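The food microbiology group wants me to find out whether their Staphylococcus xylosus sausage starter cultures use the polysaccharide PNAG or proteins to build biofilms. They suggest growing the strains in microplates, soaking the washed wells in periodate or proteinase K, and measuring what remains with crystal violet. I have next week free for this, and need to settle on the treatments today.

I should add dispersin B and let that PNAG-cleaving enzyme decide the PNAG question. Certain clinical S. epidermidis biofilms grown in tryptic soy broth need PNAG but don't come off in periodate, even with a good positive control. When they need protein too, they look protein-only. That isn't seen in every lab, and I can't assume it carries over to S. xylosus, so I'll check these strains myself.

Washed wells will get 200 µl of dispersin B at 20 µg/ml in Tris for half an hour at 30°C. Periodate and proteinase K go in parallel wells, and each treatment gets its own buffer control, which must stain clearly. ATCC 35984 and a known PNAG-independent biofilm will be my references.

After rinsing and staining, I'll count only losses larger than replicate noise. A response to dispersin B means PNAG dependence, and even partial responses to both enzymes mean a mixed matrix. Periodate alone can't identify PNAG, as it reacts with other sugars. For future runs, I'll keep periodate only where it and dispersin B both remove the biofilm.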